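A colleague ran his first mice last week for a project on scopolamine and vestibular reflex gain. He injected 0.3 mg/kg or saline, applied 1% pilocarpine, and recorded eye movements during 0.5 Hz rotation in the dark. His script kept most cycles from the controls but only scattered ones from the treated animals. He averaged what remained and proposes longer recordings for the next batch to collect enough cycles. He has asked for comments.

Look at the raw video for wide pupils clipped by the eyelids. Pilocarpine works through the sphincter receptors that scopolamine blocks, so the treated eyes probably never constricted enough. Longer recordings are unlikely to help, as dilation lasts at least an hour and a half. More pilocarpine, or carbachol, would meet the same obstacle.

He should repeat the experiment with brimonidine 0.2%/timolol 0.5% added to pilocarpine, thereby also reducing adrenergic drive to the dilator. Controls and baselines need identical drops, so his existing controls cannot be reused.

An unvalidated first attempt is 1–2 μL at injection and the same volume of pilocarpine five minutes later, removing the excess each time, then recording after another 15 minutes. Evidence for the combination is informal, so he should verify tracking in darkness and use the minimum effective dose. He should also check saline mice for sedation against pilocarpine alone, and correct calibration for pupil diameter. If gain remains low in alert mice with clean traces, that may well be scopolamine's real effect.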